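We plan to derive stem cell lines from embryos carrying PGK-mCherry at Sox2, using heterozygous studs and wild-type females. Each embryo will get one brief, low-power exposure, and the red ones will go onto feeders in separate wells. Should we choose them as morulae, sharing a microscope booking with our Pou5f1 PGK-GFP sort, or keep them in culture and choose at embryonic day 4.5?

Light damage is what most people would ask about, but one brief, gentle exposure makes it a minor concern either way.

The shared booking assumes that one promoter keeps one schedule at two addresses in the genome. Yet an inserted cassette can wake up with the gene around it. Local enhancers or chromatin may be responsible, though that is untested. Your two lines have different host genes, so a session that suits the green embryos would come too soon for the red. You would find few or none worth plating, and might blame the studs.

Take the later option. A PGK reporter at Pou5f1 appears at about eight cells, whereas one at Sox2 stays weak until the blastocyst, when the embryo starts transcribing Sox2 strongly. Date each reporter from that rise in its own host, ignoring maternal stores and trace expression. For your first day 4.5 sort, image the embryos singly alongside known noncarriers, and genotype a sample of both red and dark ones to check the separation. About half should be red, and those are the ones to plate.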